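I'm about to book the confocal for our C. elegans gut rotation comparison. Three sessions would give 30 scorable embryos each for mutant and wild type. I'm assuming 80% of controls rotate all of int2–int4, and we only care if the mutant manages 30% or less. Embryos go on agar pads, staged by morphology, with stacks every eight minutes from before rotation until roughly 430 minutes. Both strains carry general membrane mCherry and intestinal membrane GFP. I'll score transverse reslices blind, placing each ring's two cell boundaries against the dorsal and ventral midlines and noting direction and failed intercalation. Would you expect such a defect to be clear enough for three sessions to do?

An embryo transferred to an agar pad settles at some angle, is lightly pressed by the coverslip, and may turn within its shell as it elongates. Any of this could masquerade as gut rotation if boundaries were measured against the image axes. Here they are placed against the embryo's own dorsal and ventral midlines, with the general membrane label supplying anatomy and GFP identifying the intestine, so the reference turns with the animal.

The embryo then develops between brief exposures. Stacks every eight minutes are a modest light burden at ordinary settings, and both strains experience the same mounting and carry the same markers. Rotation leaves a lasting change in cell position, so it need not be caught in mid-movement. Axial blur will soften the reslices, but the relevant displacement is a large fraction of a quarter turn, followed through two boundaries per ring and successive frames.

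Towards 430 minutes, muscle twitching begins to threaten stack alignment, but that is where acquisition ends, and the preceding frames record the rearrangement. A generally slow mutant could look defective at a fixed clock time, which morphological staging guards against. Rotation occurring much later would remain unseen, though that would still be a defect at the stage compared. Cells that fail to intercalate, or rings that turn the wrong way, are noted separately and so need not be confused with simple failure to turn. Blind scoring protects the borderline calls.

Each embryo finally contributes one outcome, avoiding any treatment of its three rings as independent. The expected counts are 24 of 30 against at most 9 of 30. That difference of 50 percentage points has a standard error of about 11 points, giving power above 95% at a two-sided 5% threshold. Even if controls reached only 70%, power would remain above roughly 80%. Because the thirty are scorable embryos, losses are already allowed for.

A defect of that size should be clear, and the three sessions can be booked as planned.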